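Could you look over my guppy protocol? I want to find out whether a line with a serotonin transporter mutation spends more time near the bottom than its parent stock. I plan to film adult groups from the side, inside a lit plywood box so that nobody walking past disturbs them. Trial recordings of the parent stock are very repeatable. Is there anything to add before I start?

Test both stocks in the box and also uncovered in the middle of the room, matching tank, water depth and brightness. An enclosure can erase severe bottom-dwelling in some mutants and bring out surface-dwelling in others. Your parent stock may behave identically in both places, so it cannot validate either.

Score all three depth thirds, using fresh groups as replicates, and compare the mutant-minus-parent difference between settings. Conclude that there is no effect only if both intervals exclude a meaningful one. The evidence comes from one zebrafish gene family, so this comparison is your check in guppies.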